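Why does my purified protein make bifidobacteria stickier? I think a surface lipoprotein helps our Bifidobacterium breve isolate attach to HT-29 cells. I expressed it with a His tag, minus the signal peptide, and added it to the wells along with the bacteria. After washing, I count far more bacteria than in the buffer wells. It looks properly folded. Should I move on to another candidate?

Keep it for now. Full-length protein can reattach to bacteria and tether them to cells, raising adhesion tenfold or more and hiding any competition. Check binding to bifidobacteria and HT-29 cells separately by flow cytometry, with antibody-only controls. If it binds both, express just the predicted ligand-binding domain, removing the N-terminal region first. Verify that this fragment binds cells but leaves bacteria at background. Then test fragment, full-length protein and an irrelevant protein together, starting at 0.1–10 µg/ml. Less adhesion with the fragment and more with the whole protein supports bridging and a role in attachment.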